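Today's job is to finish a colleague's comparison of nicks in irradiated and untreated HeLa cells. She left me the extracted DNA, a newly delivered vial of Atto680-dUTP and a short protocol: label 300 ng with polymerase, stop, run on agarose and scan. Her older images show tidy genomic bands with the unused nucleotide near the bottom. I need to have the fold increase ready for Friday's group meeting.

Her images cannot vouch for my vial. Some Atto680-dUTP batches contain fluorescent impurities that land where genomic DNA does, so a tidy band could exaggerate labeling and flatten the radiation effect. I will add a P30 gel-filtration spin column between stopping and loading, for every tube. Since I cannot predict this batch's background, I will also run no-DNA and no-polymerase controls at full dye strength, both purified and unpurified. If the purified ones still glow, I will repeat the cleanup. Then I will compare background-subtracted signals per microgram of recovered DNA.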